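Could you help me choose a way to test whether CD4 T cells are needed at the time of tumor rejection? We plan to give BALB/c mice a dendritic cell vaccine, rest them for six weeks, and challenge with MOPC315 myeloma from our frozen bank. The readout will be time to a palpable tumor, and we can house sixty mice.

People usually fear disrupting priming, but your six-week rest lets you intervene well after it.

The default, injecting anti-CD4, does rely on one protein identifying one population in an animal containing a graft. Cells outside a marker's familiar territory often share it. In human liver, some T cells carry the monocyte marker CD14 and get discarded with the monocytes during analysis. If your tumor is similarly caught, its delayed appearance could pass for intact immunity, and you would overlook a real need for CD4 cells.

MOPC315 reportedly does express CD4, and limited evidence suggests that anti-CD4 slows it, probably directly. So begin by staining your challenge cells, plus tumor from untreated mice, with the depleting clone. Deplete only if both are negative. Otherwise, negatively select T cells from rested, vaccinated donors, transfer them with or without the CD4 subset into naive mice, and challenge those recipients, keeping the antibody away from the tumor.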